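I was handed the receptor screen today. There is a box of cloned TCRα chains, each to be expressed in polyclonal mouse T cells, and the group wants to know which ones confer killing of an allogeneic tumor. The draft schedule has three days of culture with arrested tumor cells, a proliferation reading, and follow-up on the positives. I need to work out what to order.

The only stimulator here is the tumor, and T cells can kill it without measurably multiplying. I might throw away half my killers, though that figure is loosely established. So I need mice sharing the tumor's MHC haplotype. I'll run their mitomycin-treated splenocytes in parallel with the tumor, using responder-strain splenocytes as controls. Passing either assay will earn a chain a killing test, and only specific killing will earn it a place on my list. I'll also test some double failures to see what still slips through.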